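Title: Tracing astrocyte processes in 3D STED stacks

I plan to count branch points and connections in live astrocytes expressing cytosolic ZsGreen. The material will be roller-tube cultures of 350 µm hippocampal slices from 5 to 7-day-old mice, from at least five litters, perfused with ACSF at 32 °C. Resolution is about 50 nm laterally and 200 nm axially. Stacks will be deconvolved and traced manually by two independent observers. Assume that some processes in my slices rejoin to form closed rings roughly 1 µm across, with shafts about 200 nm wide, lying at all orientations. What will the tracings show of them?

Whether a ring can be traced depends first on whether its opening survives blurring. A ring 1 µm across with 200 nm shafts has a hole of roughly 600 nm. Lying flat, it is easily resolved at 50 nm. The hardest case is an upright ring, whose upper and lower arcs are about 800 nm apart, centre to centre. Axial blur broadens each to roughly 300 nm, leaving a clear dark gap. Resolution would have to worsen about threefold to threaten this. Aberration could do that deep in tissue, but roller-tube cultures thin considerably and offer cells near the surface. Steps of about 100 nm or less will sample the opening adequately.

Culture or ZsGreen expression could alter astrocyte shape, and so affect how common rings are compared with intact brain. That limits extrapolation, but the rings are taken to exist in these slices, so it has no bearing on whether they will be traced.

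The remaining risk lies in recording the connections. Software that stores a cell strictly as a tree would force each ring to be cut, turning it into two branches. Nothing in this plan requires that format, however. Observers tracing by hand and counting connections can mark a rejoining wherever they see continuous cytosolic signal, provided the record allows it.

The tracings should therefore show most of these structures as closed rings about 1 µm across, at all orientations, with junctions where the processes divide and rejoin. Upright rings will look thicker along the optical axis and will be clearest in orthogonal views, since a flattened projection would hide their holes. An occasional dim or moving shaft may leave a closure ambiguous, but no systematic loss of rings is expected.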